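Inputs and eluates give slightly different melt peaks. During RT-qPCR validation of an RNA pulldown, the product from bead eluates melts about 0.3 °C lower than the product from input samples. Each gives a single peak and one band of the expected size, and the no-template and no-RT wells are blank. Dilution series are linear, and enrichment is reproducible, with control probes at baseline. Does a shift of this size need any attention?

No, a 0.3 °C shift needs no attention here. A single peak, one band of the right size and blank negative controls all indicate that you are amplifying the same product from both sample types.

Melting temperature depends slightly on salt, magnesium and the ratio of dye to product. Inputs and eluates carry over different traces of buffer and contain very different amounts of nucleic acid, so a small, consistent offset is common. Position on the block can also contribute a few tenths of a degree. Your linear dilution series argue against any carryover large enough to distort quantification.

I would only revisit it if the gap grew to about a degree, a shoulder or second peak appeared, or the amplification efficiencies of input and eluate diverged. In that case, put both through the same column cleanup, elute in water and rerun them in neighbouring wells, then Sanger sequence the products if the difference persists. For now, note the offset and carry on with your analysis.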